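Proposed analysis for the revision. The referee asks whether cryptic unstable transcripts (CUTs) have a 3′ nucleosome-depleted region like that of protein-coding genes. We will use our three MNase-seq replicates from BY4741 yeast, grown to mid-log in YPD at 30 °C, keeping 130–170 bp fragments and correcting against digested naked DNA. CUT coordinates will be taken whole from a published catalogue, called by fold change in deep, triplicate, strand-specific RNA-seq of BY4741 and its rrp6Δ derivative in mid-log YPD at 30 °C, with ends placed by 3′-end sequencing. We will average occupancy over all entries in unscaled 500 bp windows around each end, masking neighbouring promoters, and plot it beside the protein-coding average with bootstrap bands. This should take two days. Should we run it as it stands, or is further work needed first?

Averaging around transcript ends works well for protein-coding genes because they are reliably annotated and have reasonably well-defined ends, so we should ask whether our CUTs give us the same footing. A borrowed catalogue could list transcripts that are silent in our cells, but this one matches our strain, medium, temperature and growth phase. Deep, replicated, strand-specific calls also give us little reason to expect many spurious entries, and selecting a favoured subset would only invite bias.

The catalogue does depend on rrp6Δ, whereas our chromatin is wild type. However, the deletion reveals CUTs mainly by stabilizing RNA that wild-type cells already make, so wild-type chromatin is what the referee needs. Some ends may shift in the mutant, and CUTs terminate less precisely than mRNAs, which could broaden a dip. Still, these ends were measured directly, and a depleted region of typical width, around 100 to 150 bp, should tolerate moderate scatter. That limits what we could say about individual loci much more than it limits the average.

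Could we create a dip artificially? MNase favours AT-rich DNA, which is common at coding 3′ ends, but we correct against naked DNA and treat both classes identically. In a compact genome a nearby promoter could pass for a terminal depleted region, but we mask those. CUTs are also short, so scaling them to gene length would distort the comparison, but our windows are unscaled, and a short CUT's own promoter would appear upstream of the end we align on.

None of these concerns justifies new experiments or a rebuilt catalogue, and the bootstrap bands will show how well the two averages are determined. We can be quite confident that the design answers the referee's question, whichever way the profile falls, so we should run it as it stands.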